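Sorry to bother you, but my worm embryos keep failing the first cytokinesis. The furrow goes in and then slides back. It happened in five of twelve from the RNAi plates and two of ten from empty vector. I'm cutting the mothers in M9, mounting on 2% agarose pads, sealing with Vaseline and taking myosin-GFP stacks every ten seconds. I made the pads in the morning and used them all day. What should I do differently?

I'd start by making a fresh pad for every mount. Empty vector embryos should essentially always finish first cleavage, so two failures in ten points to the preparation or imaging. Pads dry out over the day, which concentrates any salts and can squeeze the embryos harder. You can't judge the RNAi yet, as five of twelve isn't distinguishable from that background.

Use each pad within a few minutes, dissect in egg buffer (118 mM NaCl, 48 mM KCl, 2 mM each of calcium and magnesium chloride, 25 mM HEPES, pH 7.3), and lower the coverslip gently with enough liquid that it doesn't clamp down. Pick embryos with visible pronuclei, since younger ones may still be osmotically sensitive. If they look flattened, replace the pad with 25 µm spacer beads or a hanging drop.

Light damage is the next suspect. Try three to five cortical planes at 50 to 100 ms each, with the lowest usable laser power, and follow the embryo in transmitted light until just before anaphase. After that comes lack of oxygen, because carcasses and bacteria consume it under the seal. Transfer just the embryos and leave gaps in the Vaseline. Check that the stage stays around 20 to 22°C, too.

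To separate these, film a few controls on fresh mounts with your current settings, leaving a similarly aged embryo well outside the illuminated field. If only the filmed ones fail, it's the light. If both fail, try the hanging drop. If both reliably divide, you've fixed it. Should uncompressed, unilluminated embryos still fail, compare with N2 and thaw fresh stock, as tagged myosin can be mildly compromised.

Once you get 15 to 20 clean control divisions, repeat the RNAi, alternating with controls through the session. If RNAi embryos still fail, score first cleavage in both groups with the laser off too, since a knockdown might sensitize them to light that controls tolerate. A similar gap without the laser points to the knockdown itself. If only RNAi embryos swell or shrink, the knockdown may be making the eggshell leaky, so film those uncompressed in blastomere culture medium before calling it a cytokinesis phenotype.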